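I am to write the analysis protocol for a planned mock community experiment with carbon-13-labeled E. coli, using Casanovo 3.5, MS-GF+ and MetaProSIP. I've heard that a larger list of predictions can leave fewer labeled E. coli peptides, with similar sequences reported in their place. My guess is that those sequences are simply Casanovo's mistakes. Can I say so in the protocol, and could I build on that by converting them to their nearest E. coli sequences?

I need to separate the behavior of the search from my explanation of it. In this kind of mock community, a permissive database includes variants with the same mass as reference peptides. They score higher in MS-GF+ and take the spectra. When they are removed and the search is repeated, those spectra go back to the E. coli sequences. I can state all of that outright.

I can't state that every winning variant is a mistake. Sequencing error is the probable source, but a reference peptide winning once its rival is gone doesn't prove which molecule was in the sample. My wording will be: "Same-mass variants, probably de novo sequencing errors, displace reference peptides in permissive databases."

That also rules out converting them by hand. I would be treating my guess as an identification, and the substituted matches would not have passed false discovery control. Just deleting the variants won't help either, since a file of top matches holds no runner-up. Recovery through rescoring hasn't been established, so I won't make the protocol depend on it.

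Fortunately, the working fix doesn't require me to settle where the variants come from.

1. I'll generate predictions from material with no more than 5% carbon-13, because de novo sequencing breaks down on peptides containing 25–99%.
2. I'll admit only predictions scoring above 0.99 to the database. This is the step that protects the reference matches.
3. I'll search the samples with MS-GF+ at a 1% spectrum-level false discovery rate.
4. I'll run MetaProSIP and count the labeled peptides that match the E. coli reference.

Relative to 0.95, I expect to give up some peptides and still finish about a tenth higher. The protocol will require the 0.99 filter before searching, describe the variants as probable errors, and leave reported sequences unedited.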